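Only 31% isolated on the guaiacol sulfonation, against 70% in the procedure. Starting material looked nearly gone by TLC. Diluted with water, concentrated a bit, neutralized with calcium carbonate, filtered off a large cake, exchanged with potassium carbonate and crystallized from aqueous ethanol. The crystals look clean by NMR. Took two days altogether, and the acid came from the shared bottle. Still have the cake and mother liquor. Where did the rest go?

My best bet is the calcium cake. Calcium sulfate holds a lot of solution, and excess calcium carbonate can also leave some product behind as a poorly soluble basic calcium salt. Reslurry the cake two or three times in enough hot water to stir freely, filtering hot each time. Treat the extracts with potassium carbonate just until precipitation stops, filter, adjust to about pH 7 and concentrate.

Next is the mother liquor. The potassium salt is very water soluble, and sulfonation gives two main isomers, so clean crystals may mean you left one behind. Concentrate to about a third, add ethanol hot until just cloudy, seed and chill.

To tell which, evaporate a measured portion of the first cake extract and of the liquor, then run NMRs in D2O with a weighed standard such as dimethyl sulfone. Weight alone will mislead because of the inorganic salts. The liquor spectrum will also show any disulfonate, which would call for less heat or a shorter reaction.

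If neither holds much, suspect incomplete conversion, since guaiacol can evaporate from a TLC plate and leave with the steam during concentration. Only then would I blame wet acid. Repeat with a fresh bottle, follow conversion by NMR, and wash the cake until the washings barely show under UV on a plate.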